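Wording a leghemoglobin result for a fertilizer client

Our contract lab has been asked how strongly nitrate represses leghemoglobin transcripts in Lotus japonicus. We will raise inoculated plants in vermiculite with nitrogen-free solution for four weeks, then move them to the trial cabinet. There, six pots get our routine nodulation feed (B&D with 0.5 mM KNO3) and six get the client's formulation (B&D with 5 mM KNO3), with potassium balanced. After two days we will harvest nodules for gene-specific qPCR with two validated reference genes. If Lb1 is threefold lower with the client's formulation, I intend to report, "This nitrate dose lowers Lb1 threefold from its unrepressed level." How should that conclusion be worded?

Your routine feed is a sensible control for nodulation work because 0.5 mM nitrate supports the plant while still allowing nodules to form and function. That is a judgement about development over weeks. Calling it unrepressed here requires something different, namely that the same concentration leaves Lb1 transcripts untouched two days after it reaches mature nodules.

Most of the comparison is sound. Balancing potassium removes the obvious nutrient confound, and the remaining salt difference is small. Both groups move to the same cabinet, so the move cannot by itself explain a difference between them. Gene-specific primers separate Lb1 from its close relatives, and two validated references make a normalization artefact unlikely. Six pots per treatment should resolve a threefold effect, with the pot as the replicate, and two days is long enough for a transcriptional response.

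The difficulty lies in the plants' history. After four weeks without supplied nitrogen, both groups meet nitrate for the first time in the cabinet. Nitrate signalling responds to concentrations well below 0.5 mM, and transcripts can change without any visible harm to nodules. Your control is therefore a low-dose treatment in which Lb1 may already have fallen. If it had halved, for illustration, your threefold difference would be sixfold against nitrogen-free plants. If it had not moved, threefold would be right. These two groups cannot distinguish those cases, because only plants kept nitrogen-free in the same cabinet would supply that baseline. They do, however, directly compare the client's formulation with a normal feed.

Report, "In plants raised without nitrogen, nodule Lb1 transcript levels were threefold lower after two days on the client's formulation (5 mM KNO3) than on routine feed (0.5 mM KNO3)." Add, "No nitrogen-free control was included, so total repression by nitrate may be greater." Leave out "unrepressed level." I am confident in that comparison, while repression by your routine feed remains a plausible but unmeasured risk.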